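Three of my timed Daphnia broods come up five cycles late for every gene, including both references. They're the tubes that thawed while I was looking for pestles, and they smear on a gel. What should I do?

The RNA in those three tubes degraded when they thawed. Freezing ruptures cells, so RNases, including plenty from the gut, get to work as soon as the tissue warms. Five cycles means roughly thirtyfold less amplifiable template, and the smear explains where it went.

I would exclude all three and collect replacements at the same stage. Normalising to the references won't reliably rescue them, because transcripts and amplicons suffer unequally, and adding more cDNA won't remove that bias. Collect a couple of fresh broods from unaffected groups alongside them, so you can check for a batch difference, and put some existing good cDNA on the new plate as a calibrator.

If you can't replace them, analyse the remaining broods and report why these were dropped. Should that cost you a whole time point, you could remake cDNA from all samples with random hexamers and use amplicons of about 70 to 100 bases, but treat that point as provisional.

Next time, lay out the pestles and lysis reagent before opening the freezer, and keep the tubes on dry ice. Take out one at a time, add TRIzol or your kit's lysis buffer while the sample is still frozen, and grind immediately. Easier still, homogenise each brood in TRIzol at collection and store the lysate at minus 80 °C, where it keeps for months.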